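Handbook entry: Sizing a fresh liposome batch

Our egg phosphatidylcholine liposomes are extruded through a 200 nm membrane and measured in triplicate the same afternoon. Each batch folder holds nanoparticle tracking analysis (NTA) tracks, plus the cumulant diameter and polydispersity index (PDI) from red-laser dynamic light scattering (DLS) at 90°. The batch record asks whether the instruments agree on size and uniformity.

1. Fit the tracks by iterative maximum likelihood, because sizing each track directly usually exaggerates the spread.
2. Keep the number fractions pᵢ at diameters dᵢ. Thin-shell intensity conversion typically leaves relative variance about 40% below PDI, so broad batches look uniform, and the means agree no better.
3. Compare m = Σpᵢdᵢ with the cumulant diameter to check size.
4. Compare RV = Σpᵢ(dᵢ − m)²/m² with PDI, and judge uniformity from both, since neither proves the true width.
5. Log both across batches, because support for this pairing is limited.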